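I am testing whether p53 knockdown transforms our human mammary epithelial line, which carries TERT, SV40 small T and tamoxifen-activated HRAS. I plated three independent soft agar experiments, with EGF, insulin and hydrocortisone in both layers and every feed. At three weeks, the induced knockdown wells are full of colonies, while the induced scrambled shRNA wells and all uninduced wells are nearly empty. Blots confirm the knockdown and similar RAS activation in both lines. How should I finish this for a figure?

Count the plates you have and keep your protocol. The medium becomes a concern in this system when continuous EGF, insulin and hydrocortisone let p53-intact cells form so many colonies that knockdown adds little. In that case, omitting all three for the first three days in agar can expose the difference. Your induced scrambled wells are nearly empty in complete medium, so there is no such background to remove.

1. Code the images so that the scorer cannot identify the lines.
2. Set one minimum colony diameter and apply it to every well, checking through the depth of the agar.
3. Divide colonies by cells seeded, and average the technical wells within each experiment.
4. Plot all three experimental means for each group, including the uninduced groups.
5. Estimate the difference between induced knockdown and induced control, paired by experiment, with a confidence interval.

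You can report that p53 knockdown promotes anchorage-independent growth of these cells when RAS is active. A second hairpin or a rescue would be the usual check against off-target effects.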